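A fat droplet inside a yeast cell has only so much surface. Engineers anchor enzymes there to improve a pathway, yet two anchored enzymes that each help separately can give less product together than the better one alone. They probably compete for room.

On agar, a bacterium can make a distant fungus produce pigment. Feed the fungus into a thick mat and the colour almost disappears, possibly because the inducer is divided among too many cells. Both examples warn against increasing demand while supply stays the same.

Consider a worked case from stem cell culture.

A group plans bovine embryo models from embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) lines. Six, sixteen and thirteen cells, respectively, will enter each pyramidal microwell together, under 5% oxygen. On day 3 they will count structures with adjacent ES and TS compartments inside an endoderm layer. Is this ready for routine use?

The ES cluster, like the droplet, offers limited room, and XEN and TS both need some. Additional XEN raises demand as additional fungus does. If XEN prevails, the count will be low, and the bovine lines may be wrongly judged unable to assemble.

Which cell prevails must be measured. In mouse, XEN binds ES more strongly than TS does, and going from about five XEN cells to ten can leave TS outside an enclosed ES cluster. Laboratories have had mixed results, and the bovine ranking may differ, so a pilot comes first. Compare contact angles in one-hour XEN–ES and ES–TS doublets, larger angles suggesting stronger adhesion. Titrate XEN from four to thirteen with the others fixed, staining on days 1 and 3. Use a number that keeps the ES–TS junction and still covers both compartments.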